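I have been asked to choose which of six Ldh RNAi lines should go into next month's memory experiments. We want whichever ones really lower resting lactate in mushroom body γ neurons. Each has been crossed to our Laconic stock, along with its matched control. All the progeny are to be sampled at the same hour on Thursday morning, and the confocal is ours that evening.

What stands out is that we need only resting differences, and those survive brief cold fixation. Imaging live would sacrifice our common sampling time unnecessarily.

I will dissect in PBS, fix every brain in ice-cold 4% paraformaldehyde for 35 minutes, and image that evening. Lines that raise γ lobe YFP/CFP above their controls go forward, because a higher ratio means less lactate.

The evidence for this is limited, so before rejecting any line I will confirm that 40 mM lactate, applied before fixation, lowers the ratio relative to PBS alone.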